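Seeing little drug emerge from a heavily loaded gel film, a hasty reader would decide that it needs still more. Yet with nanoparticles of a poorly soluble drug, a lighter load can release a greater mass. The heavy load probably precipitates before it can escape the gel.

Similar haste condemns a good protein. In a concentrated sample, folded molecules may stick together and lose the magnetic resonance signals that prove them folded. Dilution with mild detergent can restore those signals. Both materials are underrated when tightly packed.

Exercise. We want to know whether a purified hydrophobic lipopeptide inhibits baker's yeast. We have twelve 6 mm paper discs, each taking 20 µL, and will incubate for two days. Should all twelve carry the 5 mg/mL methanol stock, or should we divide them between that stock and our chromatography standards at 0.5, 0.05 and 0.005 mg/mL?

Solution. The first option stakes everything on one large amount of a self-associating substance, whose response may have fallen by then. The disc resembles the overloaded film, and a missing zone the missing signals. Twelve blanks could agree perfectly and still hide an antifungal.

Choose the second option. In agar wells with bacteria, a hydrophobic peptide can inhibit best at a low dose and fail completely at tenfold more. For discs and yeast this is only a suspicion, and since the cause is unknown, the protein's detergent remedy doesn't carry over. Run triplicates at 0.1, 1, 10 and 100 µg. Zones from dilutions beside blank stock discs would confirm a decline. Follow any activity with twofold steps to establish its lower and upper limits.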